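A model that has been denied something it needs will borrow from whichever parameters you leave open. Take microbiologists estimating how strongly nitrogen conversion favours one oxygen isotope. That preference should be constant, yet its fitted value can change with the labelling of the water, despite good fits. Probably it is absorbing oxygen exchange that the equations miss. So a wandering estimate can point to a flaw somewhere else in the model.

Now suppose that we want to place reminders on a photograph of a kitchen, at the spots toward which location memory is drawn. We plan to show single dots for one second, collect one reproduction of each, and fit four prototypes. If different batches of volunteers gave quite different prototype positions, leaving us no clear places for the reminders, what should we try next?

Our positions are behaving like that isotope constant, and the suspect assumption is the number four. Noise may contribute, but if the scene has many attractors, each batch can yield a different compromise among them. Pooling would conceal the disagreement, and we might put a reminder between two real attractors while overlooking several more.

Don't respond by pinning the four to the corners. Prototype fits undercount as well as misplace, and you would be keeping the count. The microbiologists may have to report their drift as uncertainty, but we can drop our assumption. Scatter 500 starting dots and hand each reproduction to someone new, about 20 times, checking that the distribution settles. Estimate its whole density, smoothing at around 0.04 of image size, and expect graded structure near edges and vertices. Choose peaks that survive split halves and other smoothing widths, and whenever you say how many there are, give the viewing time and smoothing too.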